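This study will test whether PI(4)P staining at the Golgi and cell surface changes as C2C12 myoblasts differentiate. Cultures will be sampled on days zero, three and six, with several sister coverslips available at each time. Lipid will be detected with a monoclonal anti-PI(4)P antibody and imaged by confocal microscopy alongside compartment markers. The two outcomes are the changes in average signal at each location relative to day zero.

Sister coverslips will follow the standard separate protocols, using digitonin for the Golgi and saponin for the plasma membrane. Dividing samples sacrifices information unnecessarily when the reagent is recombinant SNAP-P4C, which labels both pools in one preparation. This study uses an antibody, whose staining does depend on the protocol, so the division stands. For each compartment, we will calculate background-subtracted mean intensity within its marker mask and normalize to identically processed day-zero cells. The outcomes will be reported separately, with independent differentiations serving as replicates.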